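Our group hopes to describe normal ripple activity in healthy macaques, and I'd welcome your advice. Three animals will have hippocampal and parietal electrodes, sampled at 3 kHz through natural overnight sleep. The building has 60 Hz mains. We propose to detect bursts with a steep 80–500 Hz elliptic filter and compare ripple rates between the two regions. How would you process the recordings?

An oscillation can trigger a detector in one band while having its greatest power in another. In people with epilepsy, about a fifth of events picked up at 80–500 Hz on macroelectrodes during interictal slow-wave sleep peak below 80 Hz. It happens in both mesial temporal and neocortical tissue, and a steep filter doesn't prevent it. Healthy macaques may give another proportion, so treat the following as your starting point and pilot it on roughly 50 detections per monkey, covering both regions.

First, deal with line noise, because your mains frequency lies exactly where the search will begin.

Second, return to the signal without the band-pass filter, and run a Stockwell transform on the second surrounding each detection. Use the filtered trace only for timing, reading the spectrum where its Hilbert envelope is highest.

Third, look for the peak from 60 Hz up to 500 Hz. Using unfiltered data and reaching below 80 Hz are the two choices that let you see slower events at all. Don't take a result of exactly 60 Hz literally, as the floor may have cut it off.

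Fourth, screen out transients. Identify the dip between 40 Hz and the peak, and the closest local maximum on the dip's low side. For as long as the envelope exceeds half its height, dip power must be less than 0.8 times peak power, and peak power more than 0.5 times that local maximum. Exclude anything peaking beyond 500 Hz as well. Slower oscillations survive this screen.

Fifth, verify each candidate below 80 Hz. It should display several regular raw cycles lasting over 12.5 ms apiece, keep its peak after correction against adjacent baseline, and have no separate peak above 80 Hz.

Where the pilot turns up almost no low peaks, retain your labels. Elsewhere, process every detection and compare the regions with verified slower events counted on their own as gamma.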